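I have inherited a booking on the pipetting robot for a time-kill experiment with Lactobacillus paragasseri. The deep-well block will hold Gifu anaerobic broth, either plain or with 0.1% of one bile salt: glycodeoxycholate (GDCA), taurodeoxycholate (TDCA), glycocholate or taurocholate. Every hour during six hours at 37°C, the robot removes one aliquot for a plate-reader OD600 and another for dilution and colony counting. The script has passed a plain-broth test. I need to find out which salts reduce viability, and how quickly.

A rushed kill curve could report dead cells when the robot had simply failed to pick them up. This broth can gradually become a gel when cultures contain 0.1% GDCA. A tip might then collect a clump, a little free liquid or nothing, so I could not even know the direction of the error. Agreement between OD600 and counts would prove little, since both rely on pipetting from the same well. Blanks would not help.

I will edit the layout so that GDCA is at 0.05%, a level that should stay pipettable through the run. TDCA needs no matching cut, although it too is a deoxycholate conjugate. It keeps its 0.1%, as do both cholate salts.

Before the booking, I will incubate a practice block for all six hours, with seeded and cell-free wells for each treatment. Every hour I will tilt it and pipette by hand. This matters because the warning rests on little evidence, and the cause is unsettled. If cell-free wells set, I will suspect the medium. If only seeded wells do, I will suspect falling pH or bile salt hydrolysis. Any viscous condition loses its data and gets another practice run at a lower dose.

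From fluid wells, I will express blank-subtracted OD600 as 100 × treated / untreated at each hour. That gives relative turbidity only. For killing, I will calculate CFU/mL as colonies × dilution factor / mL plated and look for a fall from time zero.

Spare wells will carry each salt at about 1 mM so that I can compare them at equal molarity. Higher GDCA doses belong on MRS agar, at about 0.1–0.75% for five days anaerobically. That will give me a minimum inhibitory concentration, though no killing rate.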